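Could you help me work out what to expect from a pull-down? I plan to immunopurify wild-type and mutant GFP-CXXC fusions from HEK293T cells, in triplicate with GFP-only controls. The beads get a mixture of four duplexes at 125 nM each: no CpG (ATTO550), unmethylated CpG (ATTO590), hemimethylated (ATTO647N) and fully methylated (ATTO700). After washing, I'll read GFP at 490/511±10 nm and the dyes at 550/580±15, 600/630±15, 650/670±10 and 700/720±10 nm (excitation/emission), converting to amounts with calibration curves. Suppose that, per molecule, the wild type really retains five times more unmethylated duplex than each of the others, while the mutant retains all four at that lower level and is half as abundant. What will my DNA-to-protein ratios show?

If these ratios misled you despite clean GFP-only controls, the likeliest hidden step would be converting fluorescence to amounts. Those controls retain little DNA, and a dye's own calibration curve doesn't reveal what it contributes to neighbouring channels.

The leak that matters most is from the abundant ATTO590 duplex into the ATTO550 channel. Assuming comparable brightness, doubling the apparent no-CpG binding would take about 20% leakage. However, a stray dye must be both excited and detected in the wrong windows. ATTO590 absorbs moderately at 550 nm but emits little below 595 nm, so I'd roughly estimate a few percent, raising a true 1 to perhaps 1.1 or 1.2. The other neighbouring pairs are similarly separated, and GFP is barely excited at 550 nm. Reading your single-dye standards in all five channels would let you subtract this small residue.

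Taking the lower binding level as 1, expect background-subtracted ratios close to 1, 5, 1 and 1 for the wild type (no CpG, unmethylated, hemimethylated and fully methylated), and 1, 1, 1 and 1 for the mutant. The mutant's halved abundance halves both its DNA and GFP signals, so it cancels. You should see a roughly fivefold preference for unmethylated CpG that the mutation abolishes.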